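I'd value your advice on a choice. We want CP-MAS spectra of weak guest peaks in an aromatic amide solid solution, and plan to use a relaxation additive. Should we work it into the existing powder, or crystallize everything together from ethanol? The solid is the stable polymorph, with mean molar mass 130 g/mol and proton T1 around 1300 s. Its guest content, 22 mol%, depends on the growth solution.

One of your routes takes apart the thing you want to measure. When a material's makeup is set by how it formed, rebuilding it to improve the signal risks a good measurement of something else. Ethanol could return crystals with a different guest content, whose spectrum you would credit to the original.

Use the powder. Although a dry additive seems unlikely to reach crystal interiors, vigorous milling with CuCl2 can lower a T1 like yours to about 1 s and keep the polymorph. Spin diffusion probably bridges the distance.

Add 1.7 mg of anhydrous CuCl2 per 100 mg, which is 1.6 mol%, and ball-mill without solvent at 30 Hz for 30 minutes. Compare diffraction patterns from before and after for peak shifts, new phases or a halo. If they match, measure T1 by saturation recovery and use 1.3 times that as your recycle delay.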